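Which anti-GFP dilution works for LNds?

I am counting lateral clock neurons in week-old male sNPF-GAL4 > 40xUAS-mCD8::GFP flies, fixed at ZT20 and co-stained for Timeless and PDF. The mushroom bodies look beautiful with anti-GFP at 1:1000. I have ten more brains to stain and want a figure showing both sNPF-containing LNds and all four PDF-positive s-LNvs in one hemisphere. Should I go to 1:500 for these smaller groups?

More antibody is unlikely to get you that picture. This driver rarely labels those neurons detectably, although they contain the peptide. Plan on fewer than 0.5 cells of each type per male hemisphere, and roughly none in females. Beautiful mushroom bodies show that your cross and staining already work.

Outline the clock cells using Timeless and PDF with the green channel hidden, then count how many contain GFP. That checks your own stock, which matters because the evidence is sparse and covers one line. For the full set, try another driver and count it too.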